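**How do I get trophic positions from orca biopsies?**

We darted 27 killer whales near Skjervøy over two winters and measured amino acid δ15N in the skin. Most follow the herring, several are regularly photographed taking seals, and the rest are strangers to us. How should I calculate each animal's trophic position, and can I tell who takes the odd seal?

**Best answer:** A quick glutamic acid–phenylalanine calculation would make your orcas look like grazers, about two levels too low, because it assumes too much enrichment per step. Substitute the proline equation, TP = 1 + (Pro − Phe − 3.1)/4.5.

Labs have had uneven success, and species can come out misordered. Test your known feeders first, expecting one level above their diet-weighted prey average, and keep comparisons within this population and tissue.

Neither TP nor threonine reliably reveals occasional seal meals. Try clustering multi-amino-acid profiles, labeling the groups with your photographed hunters and herring followers.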